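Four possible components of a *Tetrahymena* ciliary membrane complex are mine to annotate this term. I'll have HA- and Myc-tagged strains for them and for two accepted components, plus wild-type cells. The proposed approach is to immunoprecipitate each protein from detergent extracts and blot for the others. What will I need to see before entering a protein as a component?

I shouldn't demand recovery from both ends. Real subunits of insect-stage *Trypanosoma brucei*'s endoplasmic reticulum membrane protein complex often precipitate one way only. If mine behave likewise, I'd lose true components. Laboratories disagree here, so I'll test my accepted pair in both directions.

Native gels, which preserve assemblies, come first, with wild-type lanes exposing antibody background. A blank candidate lane means trying lower detergent concentrations before I retag or drop it. I'll annotate whatever repeatedly runs with the accepted pair and specifically co-precipitates in at least one direction.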